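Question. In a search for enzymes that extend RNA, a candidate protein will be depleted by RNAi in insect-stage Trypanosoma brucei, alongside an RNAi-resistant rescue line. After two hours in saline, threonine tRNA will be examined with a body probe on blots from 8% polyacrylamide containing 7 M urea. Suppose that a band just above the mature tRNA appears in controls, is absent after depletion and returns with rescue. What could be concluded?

Model answer. An off-target effect is the first concern with RNAi, but the rescue answers it.

What remains uncertain is the step from a small mobility shift to a chemical change. Slower movement need not mean added material, because a molecule that loses a few residues may also adopt a shape that passes less easily through the gel. Reading this upper band as an extended tRNA would credit the protein with adding nucleotides, when it may well promote their removal.

In starved T. brucei under these conditions, threonine tRNA stripped of CCA runs above the intact form, although three nucleotides shorter. Folding is the suspected reason. The result therefore shows only that the protein is needed, directly or indirectly, for the band, whose identity must come from its 3′ end. I would deacylate control RNA and add CCA-adding enzyme, which should move a tailless species down to the mature position. I would also sequence the ends in all three lines and check that the band vanishes on refeeding. If these agree, with tailless reads falling on depletion and returning with rescue, the protein is required for tail loss.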